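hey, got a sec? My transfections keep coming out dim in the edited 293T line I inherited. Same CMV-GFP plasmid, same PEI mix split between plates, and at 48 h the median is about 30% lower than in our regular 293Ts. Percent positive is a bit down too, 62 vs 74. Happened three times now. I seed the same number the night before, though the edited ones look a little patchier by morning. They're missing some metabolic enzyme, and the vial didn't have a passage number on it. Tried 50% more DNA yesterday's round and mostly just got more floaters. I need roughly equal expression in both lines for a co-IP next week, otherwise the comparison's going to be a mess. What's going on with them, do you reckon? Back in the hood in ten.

My bet is that the edited cells are sparser when you transfect, because they attach or grow more slowly. Each cell then gets more PEI complex and more toxicity, which fits the patchiness and the extra floaters. For now, go back to your original DNA dose and seed them heavier.

Here's the order I'd work through:

1. Test density today. Seed the edited line at 1, 1.25 and 1.5 times your usual number, on poly-D-lysine if it's handy, with regular 293Ts alongside. Break up clumps well, note which wells match at 70 to 80% confluence tomorrow, and transfect them all. If GFP catches up, you're done.

2. The culture may be tired or have mycoplasma, given its unknown history. Save some spent medium for PCR today. If it's positive, replace the culture, and ask about an earlier vial either way.

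3. The line may just express less, through the missing enzyme or a clonal quirk. Suspect this if clean, density-matched cells are still dim. Compare medians within the live, GFP-positive gate, since having fewer positives drags the overall median down by itself. Also look up the enzyme, as some knockouts need supplements such as uridine, pyruvate or nonessential amino acids.

If floaters persist, change the medium about six hours after adding PEI, or try a lipid reagent in both lines.

For next week, the dependable fallback is to turn the regular 293Ts down. Try 50, 70 and 100% of the usual plasmid, topped up with empty vector, and blot to find the match. Use your actual co-IP constructs, because they may not track GFP. Then start with equal total protein, run inputs, and normalise prey to the bait pulled down, which will cope with a modest remaining difference.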